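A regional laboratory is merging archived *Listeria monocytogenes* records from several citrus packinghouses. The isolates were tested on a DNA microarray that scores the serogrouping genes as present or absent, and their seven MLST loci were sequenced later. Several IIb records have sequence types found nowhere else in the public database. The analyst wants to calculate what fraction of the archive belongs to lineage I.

Establish the ancestry of the novel types from their sequences before counting them. The need follows from how the signal arises.

An array spot reports that a gene is present. ORF2819 produces the IIb call, but it occurs in some lineage III strains as well as in lineage I. Therefore:

IIb count = lineage I isolates typed IIb + other isolates typed IIb.

The usual shortcut sets the last term to zero, and replicate arrays cannot test that assumption. Although the first term usually dominates, lineage III can be common in fruit packinghouses, and evidence is too sparse for a correction factor.

Separating the terms requires inherited sequence variation. Six alleles shared with a member of an established clonal complex normally imply its lineage. More distant types need a neighbor-joining tree of the seven concatenated, aligned loci, with references from all four lineages. Clear clustering assigns the lineage, while weak support or conflicting loci call for a genome. Count by those assignments, retain IIb only as a marker pattern, and list unplaced records as unconfirmed.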